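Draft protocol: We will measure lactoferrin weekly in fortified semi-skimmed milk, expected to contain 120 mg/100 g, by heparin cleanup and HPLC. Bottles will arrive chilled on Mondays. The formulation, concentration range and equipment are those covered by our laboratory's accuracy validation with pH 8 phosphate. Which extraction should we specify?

Comments: A protein recovered from food and read against clean standards is underestimated if the food retains it or blocks its capture. That risk depends on the product, and labs obtain conflicting lactoferrin recoveries from partially hydrolysed formula, which is why you should check each product with spikes. Here, however, your own validation already covers this milk at this level. Plain phosphate is the right choice, and there is no shortfall for additives to repair.

1. Homogenise in 0.2 M phosphate at pH 8, check the pH and centrifuge, extracting as many times as validated.
2. Load the aqueous extract onto heparin, wash, and elute with buffer containing 1 M NaCl.
3. Separate on a wide-pore C4 column and quantify at 280 nm.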